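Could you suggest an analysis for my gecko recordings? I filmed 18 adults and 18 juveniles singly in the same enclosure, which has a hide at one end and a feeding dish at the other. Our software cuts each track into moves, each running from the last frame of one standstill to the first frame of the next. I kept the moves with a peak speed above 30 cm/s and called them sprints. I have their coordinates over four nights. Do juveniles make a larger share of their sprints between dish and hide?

You can label the sprints directly from the coordinates you have.

Zone labels become misleading when a bout starts and ends at the crossings of a high speed threshold. The slower departure and arrival are then cut off, and about a second of track must be restored on each side to see the route. Your moves run from standstill to standstill, and the 30 cm/s criterion only decides which ones you keep. Each sprint already contains its origin and destination, so extra track is unnecessary.

1. Label each sprint as hide only, dish only, both or neither, according to the zones it touches.
2. Fit a multilevel multinomial model with age group, night and their interaction, giving each gecko its own intercept and night slope.
3. Compare the predicted probability of "both" between juveniles and adults, with an uncertainty interval. Probabilities are safer to interpret than coefficients if the reference category is rare in one group.

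To separate runs toward the hide from runs toward food, also record which zone each sprint visits first.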